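A bacterial pellet, rolled gently in its tube, gradually clouds the liquid above it. Certain surface proteins slow that clouding, although they make no difference to how a standing culture settles. Settling misses them because it also requires free cells to collide and build sinking clumps.

An assay that relies on large objects can thus be blind to real association. Users of our plate nephelometer should bear this in mind.

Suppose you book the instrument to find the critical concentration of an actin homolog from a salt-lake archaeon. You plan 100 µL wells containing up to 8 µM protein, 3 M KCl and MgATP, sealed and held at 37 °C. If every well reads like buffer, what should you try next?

Like settling, the nephelometer favours big assemblies, so modest filaments might pass for no assembly at all. One haloarchaeal actin behaves this way in right-angle scattering: it pellets with ATP but needs a crowder to give a signal, probably through bundling. Your protein and our instrument need their own test.

Look first for an ATP-dependent pellet after 30 minutes at about 436,000 × g. Here the spin collects existing polymer, so no rolling is needed. Next, try 17.6% PEG 8000 with ADP and protein-free wells, inspecting for KCl crystals. If only ATP gives a signal, read a series at three hours, and check that its breakpoint falls near the PEG-free pelleting value.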